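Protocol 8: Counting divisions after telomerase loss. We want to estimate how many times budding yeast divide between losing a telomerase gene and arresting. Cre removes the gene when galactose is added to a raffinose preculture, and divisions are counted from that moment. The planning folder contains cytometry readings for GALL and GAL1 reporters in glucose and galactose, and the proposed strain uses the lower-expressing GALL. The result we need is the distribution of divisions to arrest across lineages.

1. Establish that the gene is still present at time zero. Lineages that lost it during preculture have already spent divisions, so their counts come out too low.

2. Do not infer this from GALL's low output. In raffinose it leaks more than the roughly 50-fold stronger GAL1, probably because its broken Gal4 site pair weakens Gal80 repression.

3. Collect the missing raffinose readings at steady state, using verified single-copy reporters without degrons. Glucose and unstable reporters both disguise leak.

4. For each promoter, compute (raffinose signal minus raffinose blank) / (fully induced GAL1 signal minus galactose blank), where blanks are reporter-free cells. Use the tighter promoter, normally GAL1, provided it induces promptly and uniformly.

5. Maintain the Cre strain on glucose, then assay gene loss after preculture and in an uninduced endpoint control. Fluorescence cannot be converted into an excision rate.

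6. If prior loss is frequent enough to shift the distribution, shorten the preculture or add a second control over Cre. Only then count divisions, reporting the fraction already excised so that readers can judge the shortest lineages.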